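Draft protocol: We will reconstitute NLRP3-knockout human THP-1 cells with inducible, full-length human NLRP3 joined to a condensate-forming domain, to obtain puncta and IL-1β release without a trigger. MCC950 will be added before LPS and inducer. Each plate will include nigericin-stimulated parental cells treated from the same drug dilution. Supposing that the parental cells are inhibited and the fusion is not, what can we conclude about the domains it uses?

Comments: A spoiled drug stock would be most people's first thought, but inhibition of the parental cells would exclude it. The two lines differ, though, in how the target is switched on, since one has it herded together artificially. When a compound works by keeping a protein in its inactive form, forced assembly may defeat the compound while leaving the protein's machinery fully in use.

MCC950 keeps the NACHT domain closed, and the condensate could work against that closure. You might then declare NACHT dispensable when it is producing the signal.

In mouse macrophages, clustered, trigger-free fusions can resist MCC950 even with an unmutated site and dosing before expression, probably because the closed state is loosened. Other NLRP3 inhibitors still suppress them. For human NLRP3 this is only a suspicion, but it means that resistance alone cannot establish a bypass. Add these steps:

1. Titrate oridonin at 0.5–2.5 µM, RRx-001 at 0.1–0.5 µM and CY-09 at 1.5–6 µM, treating these mouse ranges as starting points.
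2. Discard doses that inhibit a trimerized pyrin domain, which signals without NACHT.
3. Disable ATP binding in the fusion with a Walker A mutation.
4. Conclude that NACHT is used if the other drugs and the mutation suppress release. If neither does, suspect that the tag merely gathers pyrin domains.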